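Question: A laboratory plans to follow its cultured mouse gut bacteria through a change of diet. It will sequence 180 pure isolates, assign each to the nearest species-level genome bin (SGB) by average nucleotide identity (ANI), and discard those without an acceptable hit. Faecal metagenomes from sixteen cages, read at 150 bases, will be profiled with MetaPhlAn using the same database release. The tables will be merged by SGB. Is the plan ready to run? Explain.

Model answer: The merge assumes that two separate procedures give one organism the same identifier. When procedures judge by different features, they can draw category boundaries differently. Similar objects then tend to be misfiled together, so replication does not average the error away.

Here the isolates are sorted by overall genome similarity and the community reads by marker genes. Among human gut bacteria, these routes can disagree for an entire bin despite a shared database. That is grounds to suspect the same in mice, although it does not tell us which bins, or how many. An affected isolate would seem absent from all sixteen cages, or be credited with another organism's response to the diet. Discarding ANI failures may also waste isolates that the profiler can recognise.

The plan therefore needs a check before the merge. With only 180 genomes, test them all. Simulate 150-base reads from each at tenfold coverage, and profile each set with the version, database and settings used for the faeces. Each should yield one dominant SGB. Tabulate these against the ANI labels, keeping agreements, adopting the profiler's label where a bin consistently disagrees, and settling mixed bins genome by genome. Retain ANI failures under their profiler labels, and discard only genomes that neither route assigns.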